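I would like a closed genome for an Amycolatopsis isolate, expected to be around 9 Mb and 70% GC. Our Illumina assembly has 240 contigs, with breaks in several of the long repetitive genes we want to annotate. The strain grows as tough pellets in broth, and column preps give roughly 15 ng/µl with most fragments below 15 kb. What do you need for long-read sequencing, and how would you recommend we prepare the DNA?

I would aim for 50 to 100× PacBio HiFi coverage, which handles 70% GC well and resolves most repetitive polyketide and peptide synthetase genes. Nanopore is better if near-identical repeats exceed about 15 kb.

A good submission is 3 to 5 µg at 50 ng/µl or more by Qubit, mostly above 30 kb, with A260/280 near 1.8 and A260/230 above 2.0. Replace the columns with a gentle extraction:

- Grow 50 ml in tryptic soy broth with 0.5% glycine, using a baffled flask or steel spring to disperse pellets. Harvest young, at around 48 hours.
- Wash and homogenise the mycelium before lysis, then incubate in Tris, EDTA and sucrose with 5 mg/ml lysozyme and RNase A for one to two hours at 37 °C.
- Add SDS to 1% and proteinase K to 0.5 mg/ml, and hold at 55 °C for two hours.
- Add NaCl to 1.25 M, extract with chloroform, precipitate with 0.6 volumes of isopropanol and spool.
- Rinse in 70% ethanol and dissolve overnight in 10 mM Tris, pH 8. Use wide-bore tips and ship chilled.

Test a drop with SDS before treating the whole batch. If it doesn't turn viscous, add mutanolysin and incubate longer. Assemble with Flye or hifiasm, and check your Illumina data for small plasmids lost during size selection.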